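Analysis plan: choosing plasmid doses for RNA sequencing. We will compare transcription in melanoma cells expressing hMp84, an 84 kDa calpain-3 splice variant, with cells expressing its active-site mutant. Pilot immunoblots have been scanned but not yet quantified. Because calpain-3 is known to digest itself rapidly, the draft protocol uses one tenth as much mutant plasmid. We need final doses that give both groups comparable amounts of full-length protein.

Cutting the mutant dose tenfold could leave the control badly underexpressed, confounding protease activity with protein abundance throughout the sequencing data. The mutation removes only self-cleavage. The cleavage sites remain available to cellular proteases, and this variant need not autolyze as quickly as the muscle isoform. In melanoma cells, we expect comparable 84 kDa bands and matching fragments, perhaps lighter in the mutant. Equal doses are therefore our starting point.

1. We will check whether the draft's claim of autolysis rests on an inactive mutant of this isoform in these cells. Evidence from muscle will not set the dose.

2. We will compare empty vector, wild type and mutant on one blot, at equal doses and matched times, repeating the pilot if necessary. Attached and floating cells will be collected separately, because the wild type causes detachment and its protein can be discarded with the medium.

3. We will measure full-length signal relative to total lane protein. Doses will change only if that signal differs reproducibly, taking both cell populations into account.

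4. We will calculate the cleaved fraction as fragment signal / (fragment signal + full-length signal). Fragments absent from the mutant depend on the construct's activity. An unchanged fraction points to other proteases, and a partial drop suggests both routes.

5. We will lyse parallel samples directly in denaturing buffer to exclude breakdown during extraction, and test activity through substrate cleavage. Fragmentation alone will not disqualify the control, since a similarly fragmented mutant can leave cells largely unharmed.

The expectation of similar lanes rests on limited, qualitative overexpression evidence, and the role of other proteases is inferred. Our own blots will therefore decide the final doses before any libraries are prepared.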